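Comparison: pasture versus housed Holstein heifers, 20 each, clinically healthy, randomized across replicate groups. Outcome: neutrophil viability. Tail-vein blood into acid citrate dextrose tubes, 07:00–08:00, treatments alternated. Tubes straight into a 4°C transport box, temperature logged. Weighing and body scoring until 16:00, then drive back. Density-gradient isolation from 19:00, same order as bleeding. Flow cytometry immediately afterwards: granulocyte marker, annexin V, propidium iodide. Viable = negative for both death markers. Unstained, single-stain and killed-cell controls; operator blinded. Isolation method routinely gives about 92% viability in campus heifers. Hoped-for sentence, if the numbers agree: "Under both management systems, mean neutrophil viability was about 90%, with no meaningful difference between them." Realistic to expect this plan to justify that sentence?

If viability really is about 90% under both systems, most isolated cells should be negative for both death markers. The question is whether that result could also arise otherwise.

Randomization, alternated bleeding and matched processing order balance handling between treatments, while the controls and blinding support the gating. Precision is probably adequate: with an illustrative standard deviation of four points, the difference would be estimated to within about three points, somewhat more with group clustering.

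However, every sample waits roughly twelve hours before isolation. Cold slows apoptosis, but chilling and rewarming can also activate or injure neutrophils. The campus figure of 92% offers no assurance unless that blood waits equally long, and equal delays need not cause equal damage in both groups. Viability could therefore fall well short of 90%.

A result near 90% would not settle the matter either. Dying neutrophils change density, clump or fragment, and can be discarded during separation and washing. If 90 of 100 cells survived in one group and 70 in the other, isolation could retain 63 live and seven dead cells in the first, and 45 live and five dead in the second. Both would read 90%. Neither temperature logs nor staining controls reveal such losses.

The denominator is also uncertain, because a general granulocyte marker may include eosinophils, which parasite exposure at pasture could increase. Their higher autofluorescence allows them to be gated out.

As planned, agreement would describe only the granulocytes recovered after storage and isolation, so it would not justify the sentence. Viability should instead be measured in whole blood, with gentle red-cell lysis and eosinophils excluded, within about two hours of bleeding, by sending the tubes ahead while weighing continues.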